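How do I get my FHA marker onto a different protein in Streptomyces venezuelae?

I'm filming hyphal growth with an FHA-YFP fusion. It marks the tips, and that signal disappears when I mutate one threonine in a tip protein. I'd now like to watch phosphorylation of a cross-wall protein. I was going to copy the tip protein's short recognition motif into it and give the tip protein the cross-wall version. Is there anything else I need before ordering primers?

Best answer: Order primers for some controls too, because you could end up with glowing tips and dark cross-walls again. The motif may be only part of what the domain touches. Your tip protein might also present far more accessible phosphothreonine than anything else.

Start by running AlphaFold3 on the domain with each entire phosphorylated protein. Similar scores tell you little, so look at the interfaces and aligned errors for an extra contact found only with the tip protein. Alter a couple of residues there, alter the opposing FHA residues, and image those changes separately and together. Dimmer tips from either side support the contact, as long as phosphorylation and marker levels are steady and the YFP isn't clumping.

Next, try domains with other motif preferences. If they all need that same tip threonine, suspect availability.

Keep your swap as a test, checking that both products get phosphorylated. You could also move the extra surface across in your threonine mutant, but that is unproven, and the reasoning comes from limited streptococcal evidence. Believe cross-wall signal only if it needs the kinase and the recipient threonine.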